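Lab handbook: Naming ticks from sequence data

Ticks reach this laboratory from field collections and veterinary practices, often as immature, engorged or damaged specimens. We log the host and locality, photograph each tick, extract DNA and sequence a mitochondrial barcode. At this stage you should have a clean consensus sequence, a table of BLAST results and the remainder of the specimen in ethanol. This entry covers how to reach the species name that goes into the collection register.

Check the references before entering a name. Even a 100% match to a complete mitogenome can give the wrong species, and no identity cutoff removes a wrongly labelled perfect match. Steps 1 and 3 matter most.

1. **List the ticks plausible for the host and region.** Include synonyms, and mark species lacking references for each marker. An absent species cannot produce the competing hit that would alert you.

2. **Collect several independent sequences per species.** Prefer morphologically identified vouchers, and sequence ours to fill gaps. A lone record has nothing to corroborate its label.

3. **Align the exact amplicon region of references and queries.** Build a bootstrapped maximum-likelihood tree for each marker and see whether each reference joins its own species. Trim and include mitogenomes, because one region can be wrong even when the rest looks sound.

4. **Withhold references that join another species or lie far outside their own.** Keep them for verification, since some may be real lineages.

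5. **Set cutoffs from verified records.** Calculate distance as differing sites divided by compared sites, and use the gap between within-species and between-species values. Wrong labels would blur that gap.

6. **Compare each query with the other records bearing its top hit's name.** One perfect match among otherwise distant records makes that record suspect.

7. **Confirm with morphology and a second marker.** COI complements 16S because it draws on different records. Both are mitochondrial, so hybrids and species sharing mitochondria need nuclear markers.

8. **Register a species when the evidence agrees.** Otherwise, enter a provisional name and keep the voucher. If host or morphology contradicts the hit, investigate both the reference and contamination, since either could be responsible.

9. **Test the database with known specimens left out of it.** The frequency of label errors is uncertain, so our collection needs its own check.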